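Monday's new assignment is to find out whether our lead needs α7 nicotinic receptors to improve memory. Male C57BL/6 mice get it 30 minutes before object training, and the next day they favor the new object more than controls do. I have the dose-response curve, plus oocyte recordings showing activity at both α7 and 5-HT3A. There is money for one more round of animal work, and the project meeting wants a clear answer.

What matters most is how many brain receptors my blocker occupies. My reflex was to call 10 mg/kg methyllycaconitine (MLA) a strong test, but that was wrong. Given systemically, it may cover only about 16%. The competitive shift is 1/(1 − f), where f is fractional occupancy, so just 1.2 times as much agonist would overcome it. An unchanged memory score would settle nothing, however many mice I ran. The evidence for that figure is slim, and MLA works in some labs, so I will check occupancy here.

First, I will order NS-6740, which enters the brain well and desensitizes α7 while barely opening it. At 10 mg/kg subcutaneously, I can hope for around 98% occupancy, or a 50-fold shift.

Second, I will confirm in oocytes that it suppresses our lead's α7 currents. I must test 5-HT3A too, since micromolar NS-6740 inhibits it.

Third, I will dose about four separate mice per level, including vehicle, with the behavioral route and timing. I will incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, filter, and subtract the binding left in excess MLA. Percent occupancy is 100 × (1 − treated specific binding/vehicle specific binding). Other incubation times should agree, or dissociation may be pulling my estimate down.

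Fourth, I will give a nearly saturating dose 40 minutes before training, follow it 10 minutes later with our lowest dependable lead dose, and test at 24 hours.

Fifth, I will include groups to verify that NS-6740 alone alters neither memory nor exploration, and that it blocks an established α7 agonist.

Losing the benefit would support α7. Keeping it despite verified blockade would argue against α7 channel activation, although other α7 signaling might survive. Knockout mice would be my independent check.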